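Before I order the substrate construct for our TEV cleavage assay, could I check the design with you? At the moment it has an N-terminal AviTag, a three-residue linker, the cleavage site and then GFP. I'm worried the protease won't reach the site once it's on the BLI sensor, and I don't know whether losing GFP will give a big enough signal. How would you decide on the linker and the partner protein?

I'd keep the layout and GFP, but lengthen the linker before ordering. Three residues leaves the site close to streptavidin, where TEV may struggle to reach it. I'd use about 15 flexible Gly/Ser residues before the site and about five after it, so GFP doesn't crowd it either.

GFP should give plenty of signal. At 27 kDa it is most of the construct's mass, so complete cleavage should remove most of your loading response. Aim to load about 1 nm.

- Use monomeric superfolder GFP, which folds reliably and lets you confirm release by fluorescence.
- Choose MBP, at about 42 kDa, if you need more signal at low loading or better solubility.
- Avoid GST, because it dimerises and a cut subunit can stay attached through its uncut partner.

Add a C-terminal His tag so purification selects full-length protein. Biotinylate with BirA and remove free biotin before loading. If the budget allows, also order a version with the site's P1 glutamine changed to alanine as an uncleavable control.

For the first run, try about 1 µM TEV alongside a no-enzyme sensor, and digest some substrate in solution for a gel. If it cuts in solution but not on the sensor, lower the loading first, then go to a 25 to 30 residue linker.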